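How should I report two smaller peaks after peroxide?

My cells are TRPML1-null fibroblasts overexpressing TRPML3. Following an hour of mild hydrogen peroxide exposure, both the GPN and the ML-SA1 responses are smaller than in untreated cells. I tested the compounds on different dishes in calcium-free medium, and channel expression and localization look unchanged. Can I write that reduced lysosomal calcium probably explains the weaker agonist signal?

Normalize each baseline-corrected peak to its untreated control, and report the shared decline as consistent with store depletion. Your reading is sound.

Extra care is needed when cells contain oxidant-sensitive TRPML1. Persistent activation of that channel can cut the GPN signal while boosting the ML-SA1 peak, even when it is overexpressed, because easier opening outweighs partial emptying. Your fibroblasts lack it, and oxidants do not activate TRPML3, so that complication is absent. Keep the word "probably", since GPN gives only an approximate measure of lysosomal content.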